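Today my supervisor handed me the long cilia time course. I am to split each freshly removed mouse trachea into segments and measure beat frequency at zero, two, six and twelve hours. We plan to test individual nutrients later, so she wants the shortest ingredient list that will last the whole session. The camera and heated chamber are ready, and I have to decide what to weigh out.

I was about to list calcium, magnesium and HEPES, but none has to be added just to keep these cilia beating. Nor can I strip down to saline, where they stop in about six hours. Potassium buys a couple of normal hours, and glucose prevents the slowing that follows.

That leaves three ingredients: 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. For half a liter, I need 4.385 g, 0.1545 g and 0.90 g respectively, using anhydrous D-glucose. The trachea goes straight into this, with no cold saline rinse, and stays at 37.5 °C in air.

By evening I expect beating to be about a third faster. Nobody knows why, and I could easily credit a nutrient for it. Every supplemented segment will therefore need an unsupplemented one from that mouse, held equally long.

The recipe rests on sparse frequency data, so my first twelve-hour run will include L-15 with 10% fetal bovine serum as a reference. I will also follow pH, viability, beating cell numbers and bead movement, since a normal frequency does not prove healthy tissue.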